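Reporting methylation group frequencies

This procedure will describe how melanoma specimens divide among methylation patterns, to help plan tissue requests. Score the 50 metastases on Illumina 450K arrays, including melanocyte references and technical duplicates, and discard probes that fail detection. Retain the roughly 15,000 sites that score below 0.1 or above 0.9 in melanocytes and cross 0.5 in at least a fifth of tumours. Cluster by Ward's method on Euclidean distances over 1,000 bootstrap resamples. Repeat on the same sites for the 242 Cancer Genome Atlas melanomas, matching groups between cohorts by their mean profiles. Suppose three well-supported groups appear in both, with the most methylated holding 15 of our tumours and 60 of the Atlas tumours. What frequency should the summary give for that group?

A methylated cytosine in one of these metastases experiences little between excision and measurement. Its cell runs short of oxygen within minutes, and transcription and phosphorylation change while the tissue waits, but the methyl group is covalently attached. Losing it requires replication or oxygen-dependent enzymatic turnover, both of which stall. It survives freezing and extraction, then protects the cytosine during bisulfite conversion. Ordinary handling delays should therefore leave the pattern as it was in the patient.

At extraction, however, that molecule is mixed with DNA from lymphocytes and stroma. A site methylated at 0.8 in tumour cells and 0.1 in their neighbours reads 0.45 at half purity, so some specimens could change groups. This would matter for a claim about melanoma cells themselves. For planning tissue requests, it matters much less, because future specimens will contain similar mixtures.

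The groups could also depend on the choice of roughly 15,000 sites. Methylation is strongly correlated across sites, so a somewhat larger or smaller set would mostly add or remove redundant information. A few borderline tumours might move, each shifting the local frequency by two percentage points, but about five would have to move in the same direction to alter planning appreciably. Bootstrap support and recovery in a second cohort do not directly test other cutoffs, but they make such fragile boundaries unlikely.

The summary should give the most methylated group as 30% of the local metastases (15 of 50, with a 95% interval of roughly 19 to 44%) and 25% of the Atlas melanomas (60 of 242, roughly 20 to 31%). The five-point difference is well within sampling error. For tissue requests, about one specimen in four is a sound working figure.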